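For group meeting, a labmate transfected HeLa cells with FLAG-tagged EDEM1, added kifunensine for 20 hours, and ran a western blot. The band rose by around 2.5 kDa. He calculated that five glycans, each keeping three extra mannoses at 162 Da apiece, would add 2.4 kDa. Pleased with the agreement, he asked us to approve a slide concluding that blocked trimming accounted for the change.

EDEM1 sheds its signal sequence slowly, and an uncleaved one weighs around 2–4 kDa. That fits his blot as well as the mannose arithmetic does. Moreover, lengthy, high-dose kifunensine can leave overexpressed EDEM1 migrating slowly even after deglycosylation, which extra mannose cannot cause. Delayed cleavage is a reasonable suspect, though it has not been demonstrated. The slide should say only "slower migration" until he compares denatured control and treated samples on one gel, before and after complete PNGase F digestion. Any separation surviving the enzyme needs an explanation beyond N-glycans.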